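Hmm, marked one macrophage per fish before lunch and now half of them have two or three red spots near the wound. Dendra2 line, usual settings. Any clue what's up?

My best bet is that you caught extra macrophages above or below the target, and they've since moved apart. Check that the spots are really cells, though, with a z-stack in red, green and brightfield, plus a 15 minute time-lapse.

1. Extra converted cells will be full-sized and crawl independently, often with unequal red levels. Look for them in any stacks taken just after conversion. Next time, pick an isolated cell and try half the 405 dose.

2. Autofluorescent debris or pigment is common around wounds. It usually glows in several channels and will also appear in wounded, unconverted siblings, which you can use to set your threshold.

3. Fragments of your cell will be small, and either stationary or carried inside another macrophage. Reduce the dose if the original has rounded up or vanished. A stretched cell can also resemble several spots, so look for thin connections.

4. Division gives two similar cells, each with about half the total red. It's possible, but unlikely in half your fish within hours.

For today, don't score the extra spots as daughters unless you saw the division. On the next run, take a stack through the full depth immediately after conversion and keep only fish with one red cell. If crowding makes that difficult, convert before wounding. If you still catch stacked cells, try primed conversion on your confocal, scanning weak 473 nm and strong 635 nm together at about NA 1.3. It acts mainly at the focus, but needs a shallow cell that stays still for up to a minute.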